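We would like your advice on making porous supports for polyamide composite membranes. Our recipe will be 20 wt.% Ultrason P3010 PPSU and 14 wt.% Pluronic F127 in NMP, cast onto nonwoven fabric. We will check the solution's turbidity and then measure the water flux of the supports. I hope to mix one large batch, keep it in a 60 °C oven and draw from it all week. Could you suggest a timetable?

Take the oven storage out of your week. Your mixture demixes when heated, so it would sit there very turbid. It becomes clear after chilling and returning to room temperature.

On Monday, dissolve it at 120 °C for 5 hours at 800 rpm, then degas it at 60 °C for 12 hours. That is the last heat it should see.

On Tuesday, cool it to room temperature, seal it and chill it to about −16 °C. One night is a reasonable first attempt.

On Wednesday, let the unopened flask reach 20–25 °C by itself. Try more time in the cold if it is hazy. Once it is clear, cast straight away, without warming it to help it spread.

The clarity may not last a week. To learn whether later batches can be stored, follow turbidity for several days in two sealed vials, one kept on the bench and one chilled and returned. For this batch, cut all the fabric beforehand and cast every support on the day the solution clears.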